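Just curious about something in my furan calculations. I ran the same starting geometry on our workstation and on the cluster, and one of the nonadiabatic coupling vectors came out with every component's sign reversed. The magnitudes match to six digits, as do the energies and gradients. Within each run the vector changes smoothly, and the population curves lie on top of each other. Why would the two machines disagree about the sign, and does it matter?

Nothing is wrong. The overall sign of an electronic wavefunction is arbitrary, and either sign is an equally valid solution. Different math libraries, compilers or thread counts can introduce tiny rounding differences that lead the diagonalizer to return the opposite sign for an orbital or CI vector. Energies and gradients contain the same state twice, so the sign cancels. A coupling vector involves two different states, so flipping either one reverses every component.

In the dynamics, that state's amplitude picks up a compensating sign, leaving the populations and other observables unchanged. What would matter is an uncorrected flip between time steps within a run, and your smooth vectors and matching populations show that the phase is being tracked properly.

To compare vectors between machines, take their dot product and reverse one if it is negative. If you ever restart on the other machine, carry over the wavefunction files along with the amplitudes so that the sign convention stays consistent.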